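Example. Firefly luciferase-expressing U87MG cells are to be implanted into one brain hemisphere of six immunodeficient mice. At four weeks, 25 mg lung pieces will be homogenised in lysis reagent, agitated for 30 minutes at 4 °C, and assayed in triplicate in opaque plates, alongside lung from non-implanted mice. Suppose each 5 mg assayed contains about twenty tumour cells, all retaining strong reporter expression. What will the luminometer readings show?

Let's start with what the luminometer counts, which is photons from active luciferase turning over luciferin with ATP and oxygen. The assay reagent supplies the substrates in excess, and mouse lung has no luciferase of its own. If no tumour cells were present, we would see only detector noise and faint reagent glow, just as in the non-implanted lung.

Now we can ask whether twenty cells are enough. As a rough estimate, a strongly expressing cell holds a hundred thousand to a million enzyme molecules, giving us two to twenty million per well. A good luminometer detects roughly tens of thousands to a hundred thousand in clean buffer. We therefore start tens to hundreds of times above the detection limit. Being vastly outnumbered by lung cells matters little, because those cells emit essentially nothing.

What could hide the light? Lung is bloody, and haemoglobin absorbs in the yellow-green region where this enzyme emits. We may also lose some activity through incomplete extraction or proteolysis, although thirty minutes in cold lysis reagent is gentle. Together these might plausibly cost us severalfold, whereas erasing the signal would take something like a hundredfold loss. They matter for converting light into cell numbers, which we would do by spiking known cells into control lung homogenate.

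Could anything imitate it? Carry-over from the brain tumour could, since a tiny fragment holds far more than twenty cells, so we take the lungs first with clean instruments. Here, though, the cells are stipulated to be in the lung, and the opaque plates limit light leaking between wells.

So we expect readings clearly above non-implanted lung, plausibly by tenfold or more, with the exact counts depending on the clone and instrument. Triplicates from one homogenate should agree well, because lysis disperses the enzyme. That shows reporter-bearing cells in the lung, without telling us whether they are growing there.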